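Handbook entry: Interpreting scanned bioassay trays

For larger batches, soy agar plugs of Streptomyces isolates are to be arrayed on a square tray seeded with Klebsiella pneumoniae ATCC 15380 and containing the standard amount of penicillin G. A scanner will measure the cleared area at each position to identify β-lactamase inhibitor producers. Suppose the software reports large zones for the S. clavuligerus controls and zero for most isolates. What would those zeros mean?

They would mean only that nothing was detected at the standard 6 µg/mL. On a tray, as in a dish, that dose can miss a producer while the controls succeed. Soy-grown S. pratensis shows its inhibitor activity mainly at 60 µg/mL.

1. Array plugs from the same cultures on matched trays at 0, 6 and 60 µg/mL, because adjusting the image threshold cannot recover a zone that never formed.
2. Check for uniform growth at 60 and no clearing around sterile plugs, so that poor lawns or medium effects are not counted as hits.
3. Flag positions that clear at 0 as antibacterial, since that activity can obscure an inhibitor.
4. Mark other positions with zones as candidates, including those that clear only at 60, because their effect depends on penicillin.
5. Confirm that candidates' methanol extracts block nitrocefin hydrolysis by cell-free enzyme while methanol does not, as this tests inhibition directly.
6. Export a negative only when all three trays read zero. Attach the medium and culture age, because activity varies with both.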